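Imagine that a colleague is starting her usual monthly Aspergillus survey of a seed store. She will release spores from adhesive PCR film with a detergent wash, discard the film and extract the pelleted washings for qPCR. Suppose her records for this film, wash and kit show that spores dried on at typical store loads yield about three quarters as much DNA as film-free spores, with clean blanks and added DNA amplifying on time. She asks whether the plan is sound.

The plan is sound. A reviewer should look closely whenever a sampler is thrown away before lysis, because anything still on it goes unmeasured. In particular, soaking adhesive PCR film in acetone or ethanol and extracting the dried residue can make a loaded sample read as empty. That observation has limited support and no established explanation. Without recovery data, I would recommend bead-beating the film itself, with a spike test first, since not every adhesive performs well even if it stays in one piece.

Her records already answer the concern. She has followed known spores through her own film, wash and kit, at the loads she actually meets. Three quarters of the film-free yield is comfortably inside the acceptable margin of about twofold. The added DNA amplifies without delay, so the extracts pass the inhibition check, and the blanks show no background that could pass for recovery.

A release method that meets those checks has no need of replacement. She should run this month's survey with her existing wash and usual controls.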